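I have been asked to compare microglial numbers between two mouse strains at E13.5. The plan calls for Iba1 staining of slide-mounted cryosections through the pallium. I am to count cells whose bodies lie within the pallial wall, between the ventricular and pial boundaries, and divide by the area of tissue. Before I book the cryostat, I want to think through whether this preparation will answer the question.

Every cell in my count lies inside the wall, surrounded by tissue. That matters because the trouble I remember with E13.5 pallial cryosections concerns macrophages sitting on the ventricular surface, which come out too few and sometimes in the wrong place. If I needed those cells, I would fix embryos whole and stain thick vibratome slices re-embedded in agarose. They are outside my counting region, so I have no reason to change methods. I will match section levels and thickness between strains, outline the wall, and cut cryosections as planned.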